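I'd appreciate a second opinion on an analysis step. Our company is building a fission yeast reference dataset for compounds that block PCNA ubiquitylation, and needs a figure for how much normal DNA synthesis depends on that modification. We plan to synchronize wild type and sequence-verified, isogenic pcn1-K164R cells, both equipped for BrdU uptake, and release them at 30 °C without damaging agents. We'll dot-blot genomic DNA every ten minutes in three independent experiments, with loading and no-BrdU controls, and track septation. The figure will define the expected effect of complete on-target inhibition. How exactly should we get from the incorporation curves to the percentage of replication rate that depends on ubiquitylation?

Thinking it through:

What can the curves give me? They give a bulk synthesis rate for each strain. Loading and no-BrdU controls cover the main blot artifacts. Septation helps separate late entry from slow synthesis. Ten minute sampling is coarse for such a short S phase, but that mainly limits precision.

Is a difference plausible without damage? Yes, because fission yeast ubiquitylates PCNA during normal S phase. The tempting calculation is then one minus the ratio of mutant rate to wild type rate.

But does K164R remove only ubiquitylation? No, it replaces the lysine itself. That prevents other modifications there, including SUMO attachment. It may also change how the unmodified clamp works with its partners. Sequence verification and isogenic backgrounds cannot separate those effects. An inhibitor would leave the lysine intact. So I see a real risk that the mutant overstates what complete inhibition can do. I can't tell by how much, but a fully effective compound could then look partial.

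What would separate the effects? Deleting rhp18, the Rad18 ligase gene, removes the ubiquitylation while keeping normal PCNA. The double mutant then shows whether K164R slows synthesis even when that ubiquitylation is already absent.

So I would add those two strains before reporting any percentage. Subtract background, correct for loading and scale each curve to its own first-round plateau. Fit a sigmoid and take its maximum slope, using septation to confirm comparable synchrony. Within each experiment, divide the rhp18 deletion slope by the wild type slope, subtract from one and multiply by 100. Report the mean and interval across the three experiments.

If all three mutants agree, that is a reasonable benchmark. If K164R and the double are slower than the deletion, use the deletion figure and exclude the excess. If the deletion is slower than K164R, other ligase functions may contribute. Your original two strains alone give only the effect of the substitution.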